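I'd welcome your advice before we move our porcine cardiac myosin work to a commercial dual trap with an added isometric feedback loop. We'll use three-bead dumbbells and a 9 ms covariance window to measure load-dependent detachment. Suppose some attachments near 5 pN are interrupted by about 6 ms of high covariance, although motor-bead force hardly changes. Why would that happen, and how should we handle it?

Two beads linked by taut actin move together, giving high covariance until myosin binds and restrains them. Feedback then loads the motor bead, and that force relaxes after release. Covariance therefore reports binding only indirectly, and any shared motion can raise it.

Brief rises can be scored as detachments even by peak-to-peak detection. They were noticed with human β-cardiac heavy meromyosin on one instrument, so look for them in your system without assuming they'll occur. The explanation is open. An attached head may change conformation, the loop may shift both beads, or the head may leave and return before force falls. If it never left, accepting the break shortens lifetimes and puts the baseline under load, potentially distorting load dependence.

I suggest this approach, whose benefit is still unproven.

1. Describe the covariance from a 30 s record with two Gaussians, using your 9 ms window. Require events to go from the unbound level to the bound level and back, and mark their boundaries at the best dividing threshold.
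2. Compare motor-bead force during interruptions under two windows (18 ms) with clean releases at similar loads. Define baseline tolerance from unbound periods close by. Force can't settle cases near zero load.
3. Check that 18 ms suits your relaxation and rebinding times. Merge across interruptions below that limit only where force avoids baseline and remains high longer than after clean releases, since absorbing real rebindings overstates lifetimes.
4. After merging, reject events under 18 ms.
5. Average each event's force with 2 ms trimmed from either end. Subtract the baseline 4 ms after its last detachment, checking that the new loop has unloaded by then.
6. Fit merged and unmerged data, and report the proportion merged.

If clean releases also remain loaded at 6 ms, report both fits or repeat with faster feedback. If they have already relaxed, treat each of your interrupted attachments as one event.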